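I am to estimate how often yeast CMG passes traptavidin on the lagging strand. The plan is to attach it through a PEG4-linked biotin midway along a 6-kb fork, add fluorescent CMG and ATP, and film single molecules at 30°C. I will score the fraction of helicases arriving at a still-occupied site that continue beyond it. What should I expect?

The obstacle goes on before the enzyme, which makes me pause. Whenever a signal needs a preliminary step, failures of that step get charged to the activity under study. On a short fork with standard biotin-dT, a pre-bound roadblock can halve the gel product, probably by hindering loading. That is why one loads CMG first there, then adds the roadblock, then ATP.

But that error needs unloaded DNA to count as failure. My denominator contains only helicases that have already loaded and travelled to an occupied site. One that never boards never enters the calculation.

I expect most to pass, since CMG tracks along the leading strand. I'll attach the traptavidin first as planned, add CMG and ATP, and report passages divided by arrivals.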